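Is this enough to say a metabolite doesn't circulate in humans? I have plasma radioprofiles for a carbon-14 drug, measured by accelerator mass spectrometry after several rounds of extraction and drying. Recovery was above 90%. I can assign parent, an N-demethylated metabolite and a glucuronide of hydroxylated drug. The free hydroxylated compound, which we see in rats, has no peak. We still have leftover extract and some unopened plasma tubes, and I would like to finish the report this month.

Most people would inject the leftover extract on an LC-MS, find nothing, and cite the recovery as proof of absence. However, recovery follows the carbon-14 whichever molecule carries it. An N-hydroxymethyl metabolite can shed formaldehyde during preparation and join your N-demethylated peak with no counts lost. Both instruments would then be examining the same altered sample.

Your unopened tubes are what can answer the question, so keep them frozen and out of any pool. First write a target list of everything seen in vitro, in animals or in previous human samples, plus plausible degradation products. Your glucuronide is a further reason to seek the hydroxylated compound, though it doesn't prove that the free form circulates.

Then do the essential run. Thaw tubes covering the profiled times, perform one cold protein precipitation, and inject promptly without drying. Use high-resolution LC-MS, with the fully processed extract in the same batch. Look for every target, including those 15.995 Da above and 14.016 Da below parent, and check retention times and fragments.

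Divide each metabolite's signal by the parent's in each preparation. If a metabolite is there after the quick preparation and gone after the long one, the workup removed it. To learn what it becomes, add a standard or an in vitro incubate to blank plasma and try both procedures.

If you have validated assays, also calculate assay AUC over radioprofile AUC for parent and the demethylated product, using matching intervals. A clearly smaller value for the product suggests inflation. Matching values still allow slight conversion, or conversion in both methods.

For now, write "not detected in processed extracts." If only fresh plasma shows the compound, write "circulating but unquantified" and flag the demethylated peak as possibly containing both. LC-MS responses vary between compounds, so a concentration requires a calibrated assay with stability controlled. Experience with this artifact is limited to one drug, so test it for yours.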